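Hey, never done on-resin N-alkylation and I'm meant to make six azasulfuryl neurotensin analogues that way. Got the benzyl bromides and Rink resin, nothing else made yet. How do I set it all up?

Plan on one azasulfurylglycine peptide resin, split six ways. First make the tripeptide block in solution, from an Alloc amino acid hydrazide and an amino tert-butyl ester 4-nitrophenyl sulfamidate. Protect the sulfonyl-bound hydrazide nitrogen with Fmoc-OSu and sodium carbonate, or coupling may attach mostly just the N-terminal residue. Free the acid with 1:1 TFA/dichloromethane.

Build the preceding residues on Rink and couple overnight with 1.25 equivalents each of block, DIC and HOBt. Confirm by test cleavage, cap, then remove Fmoc with piperidine. Alloc survives this and alkylation.

On 20 mg of resin in DMF, start with 3 equivalents each of 40% aqueous tetraethylammonium hydroxide and bromide at room temperature. Work in the hood, as these bromides are lachrymators. Check LC-MS after 18 hours before repeating, since excess risks dialkylation. Remove Alloc with Pd(PPh3)4 and dimethylbarbituric acid, wash with sodium diethyldithiocarbamate and elongate.

If coupling or selectivity is poor, alkylate the block ester in solution instead of adding Fmoc, so NMR can confirm the site.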